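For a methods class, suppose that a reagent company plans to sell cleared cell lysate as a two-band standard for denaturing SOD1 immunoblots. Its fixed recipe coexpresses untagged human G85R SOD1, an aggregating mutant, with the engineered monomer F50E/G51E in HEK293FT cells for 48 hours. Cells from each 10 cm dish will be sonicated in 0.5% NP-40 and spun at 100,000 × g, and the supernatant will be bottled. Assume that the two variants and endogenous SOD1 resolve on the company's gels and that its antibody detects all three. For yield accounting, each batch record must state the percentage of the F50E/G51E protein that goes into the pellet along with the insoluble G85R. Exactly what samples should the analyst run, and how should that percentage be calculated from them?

The natural measurement is the F50E/G51E signal in the pellet divided by its signal in pellet and supernatant together. Confusion with G85R or endogenous SOD1 is excluded because the bands resolve, and differences in antibody affinity cancel because one variant is compared only with itself.

Some F50E/G51E might sediment even without G85R. A dish expressing it alone would help establish the cause, but the record asks only how much is lost under the fixed recipe, so that control is unnecessary. Likewise, liquid trapped in the pellet and protein in unbroken cells are real losses from the bottle. Washing would move some of that material into an uncounted fraction, so the pellet should stay unwashed.

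Loading equal protein masses would exaggerate the loss, since the pellet holds a smaller share of the cell protein. Each lane must instead represent a known share of its fraction. Aggregated protein could also resist dissolution or remain disulfide-linked above the expected band, understating the loss, which calls for thorough denaturation and a recovery check.

The analyst should therefore run three samples from each batch: whole sonicate saved before the spin, the supernatant, and the entire drained pellet resuspended by sonication in SDS buffer. All volumes should be recorded, and aliquots heated in reducing sample buffer and run on the same blot.

For each fraction, the F50E/G51E band intensity is multiplied by the total fraction volume divided by the volume of that fraction actually loaded. With P and S as the corrected pellet and supernatant amounts, the percentage to record is 100 × P / (P + S). It describes loss to the pellet and does not establish binding to G85R.

Two precautions suffice: load dilutions to keep the bands within the linear range, and confirm that P + S matches the similarly corrected input within assay precision. Most F50E/G51E will probably stay soluble, though that expectation is much less certain than the calculation.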